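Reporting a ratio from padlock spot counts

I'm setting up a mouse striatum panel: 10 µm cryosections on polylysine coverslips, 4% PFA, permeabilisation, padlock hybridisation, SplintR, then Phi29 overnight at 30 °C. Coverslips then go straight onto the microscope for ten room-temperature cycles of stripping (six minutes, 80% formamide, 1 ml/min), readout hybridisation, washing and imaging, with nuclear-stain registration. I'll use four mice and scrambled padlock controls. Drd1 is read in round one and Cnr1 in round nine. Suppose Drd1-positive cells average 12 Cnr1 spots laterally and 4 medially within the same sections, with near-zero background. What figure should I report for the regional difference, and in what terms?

Let's follow a Cnr1 transcript to its spot. It has to lie within the section, survive fixation and permeabilisation, bind a padlock, and support ligation and amplification. We lose molecules at every step, so 12 and 4 are detected spots, well below the true copy numbers. Both regions share the same section, probes and reagents, however, so those efficiencies should largely cancel.

Next, our amplified DNA has to stay put until round nine. Could repeated formamide under flow move it or wash it away? Formamide melts off the short readout oligos without cutting the long product, which is entangled in fixed tissue and generally stays there. Even if we lost 30% everywhere, the original counts would be about 17 and 5.7, giving the same ratio. To create a threefold difference from equal starting counts, medial retention would have to be a third of lateral retention. Nothing suggests that, and local tissue lifting on that scale should show in the nuclear images. Reading Drd1 again after the last round would measure retention if we wanted the number.

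Finally, each spot has to be resolved and assigned to a cell. Twelve roughly micron-sized spots in a neuronal cell body leave reasonable room, so merging should only trim the lateral count slightly. Nuclear registration corrects drift between rounds, and small residual shifts should move few spots across cell boundaries. With near-zero background, we also have little to subtract from the medial count.

We should report about threefold more Cnr1 spots per Drd1-positive cell in lateral than in medial striatum, 12 versus 4. We calculate the ratio within each mouse and give the spread across the four animals, describing it as relative Cnr1 mRNA signal without claiming absolute transcripts per cell.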